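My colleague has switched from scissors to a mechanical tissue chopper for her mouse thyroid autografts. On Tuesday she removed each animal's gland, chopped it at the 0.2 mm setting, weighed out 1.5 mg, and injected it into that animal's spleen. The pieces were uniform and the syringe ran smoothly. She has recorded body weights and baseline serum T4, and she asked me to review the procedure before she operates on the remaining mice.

Reset the chopper to 0.7 mm and inject through a 20G needle. Soft tissue deforms enough to pass its roughly 0.6 mm bore. Pieces of 0.2 mm tend to disappear, probably because cutting injures most of their follicles and capillaries. Their oxygen advantage counts for little, since the spleen restores perfusion in about two days. If pilot mice bleed, use 0.5 mm pieces and a 23G needle. Evidence is limited and laboratories disagree, so compare sizes at equal mass and look for intact follicles at four weeks.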